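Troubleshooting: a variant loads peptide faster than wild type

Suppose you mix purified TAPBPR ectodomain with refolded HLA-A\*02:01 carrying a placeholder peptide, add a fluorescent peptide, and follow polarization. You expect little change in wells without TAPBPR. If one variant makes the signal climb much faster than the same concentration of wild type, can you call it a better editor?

Most people would first compare the exchange rates, and that is correct. An editing-defective variant can look functional when overexpressed intracellular TAPBPR is scored by surface MHC-I rescue in tapasin-knockout human cells. Your wells contain purified proteins and report exchange directly, so that concern does not apply.

Fit a single exponential at each of several TAPBPR concentrations, plot apparent rate against concentration, and divide the variant's slope by the wild-type slope. Take a ratio reproducibly above one as showing a better editor of this allotype.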